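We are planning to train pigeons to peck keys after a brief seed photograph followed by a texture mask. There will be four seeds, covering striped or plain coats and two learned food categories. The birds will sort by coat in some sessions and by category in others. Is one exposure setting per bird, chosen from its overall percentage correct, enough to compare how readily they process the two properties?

First find out whether the birds detect all four seeds equally. An overall percentage can hide two nearly invisible pictures. With experienced people, an O, T and X mask hides 1 and 7 better than 3 and 9, and the judgement grouping the hard pair typically beats the one splitting it. Treat that as a possibility in pigeons.

Train a present/absent response. At an intermediate mask delay, interleave about 50 trials per seed with an equal total of blanks. Compare detection across coats and across categories. Tight confidence intervals showing similar rates support your single setting, while broad ones need more trials.

Should one group prove harder, test all three tasks at about seven delays covering chance to ceiling. For each bird, model the probability of seeing as s = 1−exp(−(delay/α)^β) and accuracy as s+(1−s)g. Give every seed and the blank an α, share β, and derive the lucky-guess probability g from one rate per task. Compare this with a fit using α per task.

When the seed fit is over 10 AICc points lower, report that visibility could explain the gap. Otherwise, leave its cause open in your report.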